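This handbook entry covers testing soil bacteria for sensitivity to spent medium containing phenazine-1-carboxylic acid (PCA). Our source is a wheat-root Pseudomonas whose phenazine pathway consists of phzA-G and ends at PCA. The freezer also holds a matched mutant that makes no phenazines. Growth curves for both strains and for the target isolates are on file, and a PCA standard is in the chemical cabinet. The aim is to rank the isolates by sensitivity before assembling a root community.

Use the native Pseudomonas. The choice of host becomes a concern when you want the methylated intermediate 5MPCA and try to trap it by disrupting phzS in P. aeruginosa, whose overnight supernatant may then contain almost none. Experience varies among laboratories, so anyone attempting that should check by LC-MS. The alternative there is E. coli expressing phzA-G, phzM and a late-frameshifted phzS, grown under selection at 30 °C, with 5 mM dithiothreitol added to the filtrate.

Our strain secretes PCA as its normal end product. Nothing depends on an intermediate building up behind a blocked enzyme, so the ordinary procedure applies.

1. Grow the producer and its phenazine-free mutant to stationary phase in their usual medium, with shaking. Record their densities, because unequal growth leaves unequal amounts of nutrients behind.
2. Pellet the cells and pass each supernatant through a 0.22 µm filter. Surviving producers would otherwise grow in the assay wells.
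3. Measure PCA against the standard by HPLC or LC-MS. Yield varies between batches, and a concentration lets you compare runs.
4. Measure the pH of both filtrates and match it, since PCA is more active in acidic conditions.
5. Prepare twofold dilutions of each filtrate in fresh medium. Include fresh medium alone to show normal growth, and uninoculated wells to correct for color.
6. Inoculate the targets at equal starting densities and incubate them with the same aeration, because both affect apparent sensitivity.
7. Divide growth in producer filtrate by growth in equally diluted mutant filtrate. This allows for nutrient depletion and for secreted products that the strains share.
8. Repeat with independent cultures, then rank the isolates by the PCA concentration that halves relative growth. Confirm important results with the pure standard, since spent medium is a mixture.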